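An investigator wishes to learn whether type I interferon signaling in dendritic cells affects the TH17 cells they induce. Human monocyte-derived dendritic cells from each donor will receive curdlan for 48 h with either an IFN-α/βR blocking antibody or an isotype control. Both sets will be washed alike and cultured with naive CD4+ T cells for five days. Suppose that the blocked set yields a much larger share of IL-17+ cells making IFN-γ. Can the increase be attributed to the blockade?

Abundant IL-17/IFN-γ co-producers can mislead when dendritic cells have been stimulated only briefly. Curdlan priming for 3 h leaves active TGF-β in short supply and by itself gives around three co-producers in every four IL-17+ cells, whereas 48 h gives around one in five. An experimenter who used only the short interval, or different intervals for treated and control cells, could mistake a consequence of timing for a property of the treatment.

In this design, both sets receive 48 h of priming. Donors and washes also match, and the isotype control accounts for the presence of antibody. Priming time cannot explain a difference between arms that share it. Nor does a high value in the blocked set suggest that priming was too brief, since 48 h does not keep co-production low when type I interferon signaling is blocked.

The ordinary paired comparison is therefore valid. Compare the arms within each donor, give overall IL-17+ frequency beside the co-producing fraction, and attribute the increase to IFN-α/βR blockade in dendritic cells primed for 48 h.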